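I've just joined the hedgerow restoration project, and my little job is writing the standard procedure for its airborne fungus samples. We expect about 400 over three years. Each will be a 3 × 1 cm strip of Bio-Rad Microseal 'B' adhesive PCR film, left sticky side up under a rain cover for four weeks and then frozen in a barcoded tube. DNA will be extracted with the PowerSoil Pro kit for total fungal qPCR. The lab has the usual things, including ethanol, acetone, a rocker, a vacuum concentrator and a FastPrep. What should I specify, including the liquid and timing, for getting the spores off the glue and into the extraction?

After four weeks outside, our spores will be stuck to a pressure-sensitive adhesive along with dust and pollen, some partly sunk into it. Dead ones still count in qPCR, and freezing should do little harm. The strip could stick to its storage tube, but curling it with the backing outward takes care of that.

If we next rocked it in buffer or detergent, we'd collect whichever spores let go and bin the rest with the film. That fraction could vary with spore type and weathering, so it could masquerade as a seasonal trend. Ethanol gives us no assurance of better release. Acetone may swell or lift the glue, but after the vacuum concentrator we'd probably have spores wrapped in a lump of it, with extra transfers repeated 400 times.

We only need the DNA to leave the glue, though. A 3 × 1 cm strip fits lengthwise against the wall of a 2 mL bead tube, leaving the middle open for the beads to move. Spores can then break either in place or after being scoured off, and nothing is discarded before lysis. Some beads will stick, and the glue could cushion embedded spores or retain DNA, so recovery is the remaining uncertainty.

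After spinning, film and debris stay behind. The kit's inhibitor removal and washes should handle what leaches from so little adhesive, and transferring a fixed volume keeps the fraction of lysate lost consistent.

Let's specify no separate release step. Put the whole strip, glue facing inward, into the PowerBead Pro tube with 800 µL CD1. FastPrep twice for 30 seconds at 6 m/s, five minutes apart, spin at 15,000 × g for one minute, and take 500 µL through the kit. I'm fairly confident, but measure recovery once, comparing spores dried onto film with equal numbers added directly.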